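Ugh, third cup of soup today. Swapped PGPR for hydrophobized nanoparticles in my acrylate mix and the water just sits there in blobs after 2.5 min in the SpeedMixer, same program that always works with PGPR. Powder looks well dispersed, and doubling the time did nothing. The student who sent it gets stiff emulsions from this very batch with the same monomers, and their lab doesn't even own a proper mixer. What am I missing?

It's probably the SpeedMixer, though adding too much water at once can also do this. A centrifugal mixer that suits PGPR can disperse particles well yet fail to emulsify with them. Particles reach fresh interfaces more slowly than PGPR, and intense mixing can destroy a concentrated particle-stabilized emulsion, so extra time won't help. The student probably shakes or stirs gently while adding water gradually.

Not every particle system needs shaking, so check yours. Try a vial with water added in roughly ten portions, hand shaking for 20 to 30 seconds after each. If that works, stay with shaking and keep the SpeedMixer for dispersing the powder. You can try the same portions in it at around 800 rpm in short bursts, but it may fail even then.

If it thickens and then breaks, you've probably run out of particles to cover the droplets, so raise the loading or use less water. If it never takes, get the student's exact method, including salt and pH, ideally with a video.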